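A detector proved on one version of its target can report other versions as absent. I met this twice in today's reading.

A database screen can miss the gene ail in Yersinia enterocolitica while finding it in a related species. The reference sequence is probably too different to pass the similarity cutoff, so carriers look like non-carriers.

In the cattle bacterium Mycoplasma bovirhinis, primers based on the reference strain overlook a second version of parC. Mutations associated with poor antibiotic susceptibility often lie only there, while the familiar version reads as reassuringly normal.

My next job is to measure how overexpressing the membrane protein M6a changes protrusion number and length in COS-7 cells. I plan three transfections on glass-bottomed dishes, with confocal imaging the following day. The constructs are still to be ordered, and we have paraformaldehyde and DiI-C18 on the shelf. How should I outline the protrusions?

Whatever I choose must see both ordinary protrusions and induced ones. Well-stained controls would reassure me as falsely as the related species or the familiar parC. M6a's thin tubules can fill poorly with DiI, for reasons that remain unproven, so I would lose counts and length mainly where I expect the increase.

I'll trace M6a's own fluorescent tag, against an identically tagged membrane protein that reaches the surface without making tubules. Soluble GFP won't serve, because thin tubules hold little cytoplasm. Ordering red constructs leaves me the option of NBD-C6-sphingomyelin, which fills tubules better, as a shared stain. Unlike an overlooked gene, a protrusion may also really vanish during preparation. I'll compare tag-channel counts and lengths live and fixed in both groups, and work live if either drops.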